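In On parasol ganglion cells of isolated peripheral macaque retina, flash gain in darkness lies slightly below its peak, and this small dip shrinks after exposure to background light. Gain is the response per unit flash strength, and it peaks on backgrounds near 0.01 photoisomerizations per rod per second (R*/rod/s). Returning to darkness to check a recording's stability can therefore confuse light history with drift.

A possible explanation for the dip is a nonlinear processing step that suppresses responses in darkness and is relieved by dim light. The exposure needed for a lingering change and the recovery time aren't established.

On dim backgrounds near 0.05 R*/rod/s, gain is stable and reproducible. It settles within seconds, even while baseline firing keeps changing for minutes. The following recipe uses a dim reference and is workable, though not known to track drift better than darkness.

1. Select dark-adapted cells averaging 4–5 spikes per flash of 0.001–0.002 R*/rod.
2. Deliver 10 ms flashes once per second, adjusting their strength to give similar responses across backgrounds, well below saturation.
3. Subtract the preflash baseline from each response and divide by flash strength.
4. Return periodically to a reference near 0.05 R*/rod/s, and compare its gain across visits.

If you need dark gain, or want darkness as your reference, check it in fresh tissue. Use two or three fixed flash strengths, because dark responses don't scale linearly with strength. Measure dark gain, wait in darkness about as long as your experiment takes, and measure again. Then measure the dim reference, run the backgrounds, and repeat both the reference and dark measurements. Judge shifts against trial-to-trial variability.

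- If only dark gain shifts, and only after light, first try collecting all dark responses before any background, normalizing to those, and tracking drift with the dim reference.
- If neither shifts, darkness is an adequate reference for that protocol.
- If reference gain shifts, or dark gain moves before any background, suspect drift or incomplete recovery. Wait and retest, and exclude the data if the shift persists.

Darkness remains appropriate for screening fresh tissue before any background. If you use only dim flashes, just confirm that repeated dark measurements agree. If you already start on a background near 0.05 R*/rod/s, simply return to it.

Whether the effect extends to other ganglion cells, amacrine cells or other species, including mouse, isn't established. In those cases, measure darkness first whenever that costs nothing, and run the check before relying on dark responses recorded after light.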